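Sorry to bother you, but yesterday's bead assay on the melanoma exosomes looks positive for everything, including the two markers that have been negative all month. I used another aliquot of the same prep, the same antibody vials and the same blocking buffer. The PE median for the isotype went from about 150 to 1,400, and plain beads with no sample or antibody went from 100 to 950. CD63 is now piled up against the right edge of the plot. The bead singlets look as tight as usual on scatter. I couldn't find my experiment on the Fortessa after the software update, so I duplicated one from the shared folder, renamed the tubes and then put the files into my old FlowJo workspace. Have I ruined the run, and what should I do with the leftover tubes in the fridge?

Your samples are almost certainly fine. The experiment you duplicated very likely had a higher PE voltage. Plain beads and isotype both rose about ninefold, so their ratio is still 1.5, and your old FlowJo gates now make everything look positive.

Keep the tubes cold and dark, and rerun them today if you can, as stained beads usually last a few days.

1. Compare the PE voltage in an old FCS file with yesterday's, using the $PnV keywords in FlowJo. Check that the detector and compensation match too.
2. Make a fresh experiment with the old settings, and confirm that plain beads read about 100. If they don't, adjust the voltage until they do, and ask the facility to check the configuration and CS&T results since the update.
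3. Resuspend the leftovers and run them all, checking that the isotype is near 150 and CD63 is on scale. If too little remains, stain fresh beads from the same prep.

Yesterday's files are still usable for markers that stayed on scale. Regate against yesterday's isotype and compare ratios, and your two negatives should be negative again. Only CD63 has to be reacquired, because off-scale values can't be recovered.

Once it looks right, export the experiment as a template and keep a copy off the instrument computer.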